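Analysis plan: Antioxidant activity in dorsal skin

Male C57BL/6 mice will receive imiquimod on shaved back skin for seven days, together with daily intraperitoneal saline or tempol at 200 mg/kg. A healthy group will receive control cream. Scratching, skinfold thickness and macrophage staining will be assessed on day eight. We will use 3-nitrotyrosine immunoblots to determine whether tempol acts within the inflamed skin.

The primary comparison will use a separate cohort whose skin is snap-frozen 30 minutes after the day-seven injection, with saline controls timed identically. Day-eight skin will test persistence only, because suppression fades within 24 hours even when disease improves. A null result then will not count as drug failure.

After verifying that disease raises whole-lane signal relative to GAPDH, we will compare tempol with saline at each stated interval. Timing evidence is sparse, so any claim about peak suppression will require additional collection times.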